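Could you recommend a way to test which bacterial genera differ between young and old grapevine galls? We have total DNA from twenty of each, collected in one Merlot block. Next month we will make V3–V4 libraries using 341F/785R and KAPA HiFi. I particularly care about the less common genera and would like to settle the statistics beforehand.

Fix the libraries first. As planned, most reads will be chloroplast, and no test can recover genera you barely sampled.

1. Using vine organelle alignments, choose a reverse primer whose final 3′ base matches bacteria but mismatches chloroplast. This can remove almost all chloroplast reads without a blocker.
2. Buy it with a phosphorothioate linkage joining the final two bases, or switch to non-proofreading Taq. Otherwise, expect KAPA HiFi to excise the mismatch and bring chloroplast back.
3. Screen database coverage, requiring five perfectly matched terminal bases. Choose another approach if Cyanobacteria, Chloroflexi, Planctomycetes or Synergistetes matter.
4. Experience varies between laboratories, so sequence a few young and old galls with each primer version, tallying bacteria and each organelle separately. Once suppression is confirmed, and only then, provisionally allow for 30–90% bacterial reads, with mitochondria supplying most others.
5. Set samples per run to usable pairs times the lowest pilot bacterial fraction, divided by the product of target depth and a pooling margin such as 1.5.

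Then discard organelle reads and compare genera with ANCOM-BC, controlling the false discovery rate.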